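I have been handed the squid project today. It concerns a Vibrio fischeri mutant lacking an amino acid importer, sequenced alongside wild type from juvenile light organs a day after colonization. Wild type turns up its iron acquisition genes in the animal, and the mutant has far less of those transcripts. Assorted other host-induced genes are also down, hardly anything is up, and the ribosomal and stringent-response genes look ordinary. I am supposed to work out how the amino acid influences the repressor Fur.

What catches my eye is that nearly everything missing is something wild type had to switch on. A mutant that had gone quiescent would give me this pattern without any help from Fur. I can take no comfort from the ribosomal and stringent-response genes, since their share of the RNA can hold steady after synthesis has stalled. So I need to know whether these cells can induce anything at one day.

I'll put an anhydrotetracycline-inducible fluorescent reporter in both strains and confirm that it works in culture. Constitutive GFP won't answer the question, because yesterday's protein still glows.

Then I'll colonize squid with each strain, pulsing one group soon after entry and another at one day, each with vehicle controls. I need both times, because the early pulse establishes that inducer reaches the mutant and that its reporter works in the animal. I'll use the shortest pulse that clearly separates wild type from vehicle.

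An independent label will let me count every bacterium. For each biological replicate, I'll set the threshold from vehicle controls and divide positive cells by total cells. Only a minority may respond, so my benchmark is time-matched wild type. I'll plate in parallel, since dead cells are dark too.

If viable mutants respond early and then stop, that indicates quiescence. If they still respond late, Fur or a different local environment deserves attention. If wild type stays dark, the test tells me nothing.

Two checks follow. I'll delete fur in both backgrounds and measure a target transcript in culture and in squid. A double mutant that is derepressed in culture but stays low in the animal would clear Fur. I'll also supply the amino acid and, separately, complement the importer, watching expression and growth. Rescue would implicate shortage without proving a regulatory link.

The evidence for this behavior comes from one species in cultured macrophages, so in squid it is only a possibility to test. For now I'll write "reduced expression of iron acquisition genes."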